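# Choosing a control for dissociation induction

When you induce dissociation by mirror gazing, a neutral nature video looks like an inert control. It is not. Watching one alone in a dim room raises self-reported depersonalization/derealization (DPDR) in people with average or high trait dissociation. It also raises absorption at every trait level.

A control that rises alongside the induction can hide the induction's effect. Video may also blur differences in implicit sense of agency, measured by action-timing judgments, though that isn't established.

One possible reason for the rise is passive, immersed staring, which active engagement limits. The room, instructions and repeated questionnaires are not enough to produce a detectable DPDR rise when people read. Sitting unoccupied in dim light could also be responsible, so do not assume that a blank screen solves the problem.

These effects hold for healthy young adults who spend seven minutes alone in dim light after a general warning about unusual sensations. Whether they extend to normal lighting, unwarned participants, other durations or clinical groups isn't established. Video remains a reasonable DPDR control for low dissociators, who show no detectable rise, although mirror gazing does not reliably raise their DPDR either. Video also does not detectably lower self-reported agency, whereas reading can do so in high dissociators.

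1. Use a factual article as your control, such as a magazine piece on art history, matching the induction's room, lighting and duration. Reading produces no detectable DPDR rise at any trait level. It still raises absorption in average and high dissociators, so do not treat it as inert for that outcome.

2. Measure trait dissociation on a separate day beforehand, so that the manipulation cannot color the answers.

3. Measure DPDR and absorption separately, before and after, in every arm. Examine the control's own change by trait level, recruiting enough participants to do so. The design separates the arms if your target measure rises more with the induction than with the control, including among high dissociators.

Before committing to the main experiment, pilot reading, video and mirror gazing in your own room with your own instructions, including enough average and high dissociators to detect a rise. If DPDR rises with both controls, revisit the room and the warning. If it rises clearly with the mirror and stays near baseline with both controls, video may do for DPDR. If it rises more with video than with reading, or the pilot is inconclusive, use reading.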